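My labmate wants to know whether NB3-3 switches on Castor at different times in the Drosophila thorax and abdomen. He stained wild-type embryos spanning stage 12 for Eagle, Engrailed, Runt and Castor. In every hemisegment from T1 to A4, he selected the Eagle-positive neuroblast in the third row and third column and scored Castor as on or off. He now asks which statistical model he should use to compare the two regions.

Re-identify thoracic NB3-3 with an Msh stain before fitting anything. The thorax has five Eagle-positive neuroblasts per hemisegment at this stage, against four in the abdomen, and the position he sampled belongs to the additional cell, tentatively NB3-4. His table therefore probably compares two different neuroblasts. That could create or conceal a timing difference, and no model would repair it.

He should stain new embryos for Eagle, Engrailed, Msh and Castor. Runt can give up its channel because it does not distinguish the two neighbours. After excluding the Engrailed-positive pair, he should score Castor in the remaining Eagle-positive neuroblast that lacks Msh. In the thorax, it will have Msh-positive NB3-4 directly on its medial side and Msh-positive NB2-4 anterolaterally. Each embryo's abdomen serves as a control, since the medial double-positive cell should be missing there.

Support for the fifth cell is still limited, so he should note how often he resolves all five and re-examine thoracic sets of four. He can then compare Castor status by region and substage using logistic regression, with embryo as a random effect.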